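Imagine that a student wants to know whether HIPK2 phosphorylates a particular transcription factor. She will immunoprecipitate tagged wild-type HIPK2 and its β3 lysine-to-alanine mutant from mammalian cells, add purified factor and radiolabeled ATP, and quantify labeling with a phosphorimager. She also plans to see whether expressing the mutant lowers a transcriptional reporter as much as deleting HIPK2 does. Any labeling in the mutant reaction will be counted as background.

Question 1. If the mutant matches the knockout in the reporter assay, may she treat it as inactive?

No. A phenotype does not measure catalysis. In a divergent DYRK from Trypanosoma brucei, the lysine mutant has a dominant, knockout-like effect on growth arrest, yet its immunoprecipitates show about half of wild-type activity on a generic substrate. Several mutants with much less activity lack that effect. Her HIPK2 mutant may well be inactive, but she needs to see that in her own assay. If it is partly active, she will subtract real phosphorylation as background and could dismiss a true substrate.

Question 2. What measurement would settle the matter?

She should add a mock immunoprecipitation from empty-vector cells, using the same antibody, beads and washes. This is the essential addition, because it gives her a background that does not depend on assumptions about the mutant. She should then blot for the tag and adjust wild type and mutant to equal amounts. All three preparations should be assayed side by side on the transcription factor, at the ATP concentration she intends to use, for a period over which labeling is proportional to time. She can then see where the mutant falls between mock and wild type.

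Question 3. How should the outcome determine her control?

If wild type is far above mock and the mutant is close to it, she should keep the mutant and clone nothing more. If the mutant is also well above mock, that alone does not identify the source, which might be HIPK2 or an accompanying kinase. She should make a fresh preparation and assay it in a small set including catalytic-aspartate and activation-loop mutants. If the whole set stays high, she should improve the purification, for example with more stringent washes. For the final experiment, she should use a well-expressed mutant that labels near the mock level, whatever it does to the reporter.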